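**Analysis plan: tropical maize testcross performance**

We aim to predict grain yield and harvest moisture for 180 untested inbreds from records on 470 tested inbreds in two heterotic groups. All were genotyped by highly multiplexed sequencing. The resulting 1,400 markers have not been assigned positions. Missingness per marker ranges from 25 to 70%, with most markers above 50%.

We will use random forest imputation by default and confirm that choice by cross-validated trait prediction. Forest-imputed and mean-filled genotypes will enter GBLUP with identical, repeated folds. Predictive correlation will determine the choice for each trait and will be examined within heterotic groups, since pooling can inflate it. Any stricter marker filter must pass the same test.

Masked-call R² will be descriptive only, and a median near zero will not trigger a return to means. Mean filling shrinks inbreds toward the panel average, and multivariate methods tend to outpredict it most at high missingness, where their genotype recovery is weakest. Because gains vary among panels and traits, none is assumed.

All 650 inbreds and all markers will be imputed jointly on a continuous scale, without phenotypes. After initialization at means, each marker's observed calls will be regressed on the other markers with 100 trees and its gaps updated, in ascending order of missingness. Iteration will end after ten passes or when sum((new − old)²)/sum(new²) first increases, in which case the prior matrix will be retained.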